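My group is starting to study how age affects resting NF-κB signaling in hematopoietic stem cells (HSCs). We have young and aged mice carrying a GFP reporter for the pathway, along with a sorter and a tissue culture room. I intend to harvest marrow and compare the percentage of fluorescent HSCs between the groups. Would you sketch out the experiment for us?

Reserve fresh cells for endogenous assays, and let those answer your question. The fluorescent percentage can drop even as signaling climbs, perhaps because mild activity is invisible and strongly activated aged HSCs mature into something else.

1. Measure Ser536-phosphorylated p65 in pooled lineage-negative Sca-1+ c-Kit+ (LSK) cells, and Il6 mRNA, surface IL-6R and surface TLR4 in HSCs.
2. For every mouse, record GFP in both CD150+ CD34− LSK HSCs and CD34+ LSK progenitors, looking for a deficit peculiar to aged HSCs.
3. Confirm that the reporter works at both ages by incubating LSK cells for eight hours with or without LPS (200 ng/ml) and Pam3CSK4 (1 µg/ml).
4. Seed 500 GFP+ or GFP− HSCs in methylcellulose, replate 5,000 cells on day twelve, and compute 1 − (GFP+ secondary colonies / GFP− secondary colonies).

Claim a decline only if step 1 shows one. If it shows a rise while GFP falls, good induction and a greater aged replating deficit point toward departure of activated cells. That explanation rests on a single reporter line and needs fate tracing to confirm.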